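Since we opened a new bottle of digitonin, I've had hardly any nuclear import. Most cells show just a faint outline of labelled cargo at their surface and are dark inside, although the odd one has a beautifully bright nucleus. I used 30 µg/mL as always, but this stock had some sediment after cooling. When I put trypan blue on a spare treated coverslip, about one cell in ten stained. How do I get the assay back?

Your cells are under-permeabilized, so cargo only reaches the odd nucleus. Digitonin potency varies between lots, and the sediment suggests some has also dropped out of solution.

1. Heat an aqueous stock to about 95°C until clear, or make a fresh 20 mg/mL stock in DMSO.
2. Try 20, 30, 40, 60 and 80 µg/mL for five minutes on ice, at your usual cell density.
3. Choose the lowest dose giving about 90 to 95% trypan-positive cells.
4. Check that nuclei still exclude fluorescent 70 kDa dextran, since excess digitonin damages the envelope, then run import with and without energy.

If it won't dissolve or permeabilize, switch to another lot of high-purity digitonin. Once it works, freeze single-use aliquots labelled with the lot and dose.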